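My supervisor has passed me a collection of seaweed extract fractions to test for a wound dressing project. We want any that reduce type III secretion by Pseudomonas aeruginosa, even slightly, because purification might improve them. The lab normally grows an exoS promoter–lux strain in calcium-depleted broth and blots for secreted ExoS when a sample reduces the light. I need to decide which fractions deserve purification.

The light reports transcription, which is tied to secretion through a regulatory circuit. In Yersinia, such feedback appears to need about 70% inhibition, so reductions of 30–50% can go unseen. That estimate has little evidence behind it, and Pseudomonas uses different regulators, so I cannot borrow the number.

I will first titrate known inhibitors, including a partial one, and plot luminescence against ExoS in the supernatant. What matters is whether the light falls when secretion drops by a third. If it does so reliably, our usual procedure will serve.

Unless I see that, I will measure secreted ExoS for every fraction by quantitative immunoassay. Accepting smaller dips in light would not retrieve fractions that cause no dip. After correcting for cell density, I will calculate inhibition as 1 − (fraction − null)/(vehicle − null), with a secretion-deficient mutant as the null, and set the cutoff from replicate variation. Repeatable hits that are nontoxic and hold up on gels will go to purification even if their luminescence is normal.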